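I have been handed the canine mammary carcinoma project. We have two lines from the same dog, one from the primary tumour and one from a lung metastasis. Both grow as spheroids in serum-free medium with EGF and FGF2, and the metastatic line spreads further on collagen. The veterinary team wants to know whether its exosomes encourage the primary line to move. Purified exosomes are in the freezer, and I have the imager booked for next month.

My first thought is to add exosomes and compare outgrowth with a control. But what would a flat result mean? The primary cells make their own exosomes and sit in strong growth factors, so they may have no room to respond. I need to lower their own supply and see whether donor exosomes replace it, starting with the first experiment.

I will titrate GW4869, a neutral sphingomyelinase inhibitor, around 10–20 µM in the primary line, choosing a dose that preserves viability for the whole assay. Then I will check that vesicle release per cell falls. Suppression will be partial because other biogenesis routes remain. If no tolerated dose lowers release, this design cannot help me.

I need four groups with matched DMSO. A gets vehicle and plain liposomes, B gets vehicle and donor exosomes, C gets GW4869 and liposomes, and D gets GW4869 and donor exosomes. I will add 10 µg/mL of exosomal protein from untreated donors at plating and every 48 hours, keep the inhibitor present, and image daily for up to seven days.

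With areas normalised to time zero, B − A is simple addition, A − C is inhibition, and D − C is rescue, my main comparison. If inhibition is clear, the fraction rescued is (D − C)/(A − C). Testing (D − C) − (B − A) across independent experiments will tell me whether suppression uncovered a response.

Rescue alone would mean that these exosomes support migration when the cells' own supply is low. To call them special, I must compare equal amounts of primary-line exosomes under inhibition. Inhibition without rescue could reflect altered ceramide metabolism, so I would follow it with RAB27A knockdown.

The evidence for this approach is narrow, and I cannot assume it transfers to dog cells. I will also include a mock isolate from cell-free medium, measure proliferation, and try reduced growth factors, since saturation is unproven.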